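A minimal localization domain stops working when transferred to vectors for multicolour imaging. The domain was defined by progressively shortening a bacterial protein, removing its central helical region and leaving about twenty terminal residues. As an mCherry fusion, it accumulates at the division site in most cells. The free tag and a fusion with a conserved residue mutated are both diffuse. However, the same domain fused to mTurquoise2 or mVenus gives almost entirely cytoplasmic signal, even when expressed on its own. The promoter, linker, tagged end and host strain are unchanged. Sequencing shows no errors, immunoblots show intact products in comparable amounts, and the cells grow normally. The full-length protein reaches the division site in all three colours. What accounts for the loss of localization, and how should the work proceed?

The likeliest explanation is that you removed the protein's oligomerization region, and mCherry was compensating. Twenty residues may bind too weakly as a monomer, and the central helical region could well be a coiled coil that holds several copies together. mCherry appears to self-associate weakly in bacteria, whereas mTurquoise2 and mVenus carry the strongly monomerizing A206K substitution. Your mutant and free tag show that the domain is needed, but not that it is sufficient.

1. For a direct test of tag association, fuse the domain to monomeric superfolder GFP (lysine or arginine at 206) and two dimerizing versions (alanine at 206, or N149Y). Compare them at similar expression. If only the dimerizing fusions localize, and the free tags are diffuse, report the domain as sufficient when dimerized. Failure is less informative, since this weak dimerization may not suffice.
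2. Add a dimerizing GCN4 leucine zipper where the helical region used to be in the mVenus fusion, or try two tandem copies of the domain. Rescue would support the avidity explanation. Include the conserved-residue mutant, which should stay diffuse.
3. In parallel, restore the native helical region. If only this rescues, it may supply extra contacts, spacing or a higher oligomeric state. Test the region alone too, in case it targets independently.

For multicolour imaging, use the shortest construct that localizes in all three colours, or fall back on the full-length protein. Keep expression low and check cell length, since multivalent domains can compete with native division proteins. Avoid using the same zipper on different coexpressed fusions, because they will pair and create false colocalization.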